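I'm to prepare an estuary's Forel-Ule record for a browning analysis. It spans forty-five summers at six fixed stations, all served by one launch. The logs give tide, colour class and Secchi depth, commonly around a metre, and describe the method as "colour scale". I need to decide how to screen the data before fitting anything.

Shifting sampling sites would be the obvious concern, but these stations are fixed. Less obviously, I know the scale's official range without knowing how much of it was on the launch. When part of a scale is unavailable, readings collect in the remainder, where they pass any range check.

Forel-Ule is really two sets, Forel for 1-11 and Ule for 12-21. If early crews carried only Forel, brown water went down as 11 or less, or as a blank, and I'd mistake the arrival of Ule for browning. An outlier filter might even discard the few correct early readings.

So coverage comes before outliers. After checking whether Ule was numbered separately, I'll pool the stations and tabulate each year's blanks, elevens and classes of 12 or more, starting with Secchi depths of 2 m or less. Clearly full-scale years will tell me what share should reach 12. Years with almost none, where many are due, are probably capped, whatever the logs omit. I'll drop those periods entirely and begin the trend where Ule classes become consistent, which may be well after their first appearance.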